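An anatomist might assume that a tracer marks every young mouse cortical neuron projecting to lower brain regions. Small injections miss the earliest-born group, so assigning all unlabelled cells to another class can reverse the apparent birth order.

Likewise, one marker seems to vouch for several plasmids delivered together. For unknown reasons, many marked cultured cells fail to express the whole set, so counting them all understates output per fully expressing cell. Both errors take coverage on trust.

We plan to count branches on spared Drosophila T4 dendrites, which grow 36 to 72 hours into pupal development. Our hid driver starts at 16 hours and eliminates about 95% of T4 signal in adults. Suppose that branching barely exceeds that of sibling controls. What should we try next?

Removal during growth is also assumed, and whatever escapes a treatment can disguise its effect.

- Missed neurons and partly expressing cells correspond to lingering neighbours.
- The trusted label corresponds to adult loss.
- Understated output corresponds to branching that is probably still restrained.

This gap depends on time, so the remedy is earlier action. Hid can leave half the membrane signal over 50 hours after onset. Add a driver starting near 0 hours, and measure membrane GFP against neuropil stain at 36, 54 and 72 hours, with age-matched controls. Keep whichever clears more during growth without disturbing the layers. Stronger branching with earlier removal would suggest that neighbours had masked the effect.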